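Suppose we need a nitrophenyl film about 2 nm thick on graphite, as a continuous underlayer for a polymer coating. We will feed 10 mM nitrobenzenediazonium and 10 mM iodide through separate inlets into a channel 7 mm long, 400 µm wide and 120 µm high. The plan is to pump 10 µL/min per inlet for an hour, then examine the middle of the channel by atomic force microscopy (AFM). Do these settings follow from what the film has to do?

Start from how the film arises. The streams meet and make aryl radicals, which bond first to graphite and then, more slowly, to the layer already there. Thickness therefore depends on duration as well as flow.

Residence time is channel volume divided by total flow. Here, 0.34 µL divided by 20 µL/min gives about one second, compared with 0.2 seconds at 50 µL/min per inlet.

If reaction time alone set thickness, the slower setting would always win. Yet in runs of several minutes it leaves only a monolayer, about 1 nm, as very fast flow does, while the intermediate setting gives twice that mid-channel. Accumulating iodine probably contributes by consuming radicals.

Now put in the planned duration. By sixty minutes, slow flow has nearly caught up, so little thickness is sacrificed. Next add the requirement for continuity. The slow-grown film is dense, about 2 nm thick and without holes visible by AFM, whereas an hour at intermediate flow leaves holes tens of nanometres across.

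Both requirements are met. Allow 600 µL of each solution plus priming volume, and run the hour at 10 µL/min as planned.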